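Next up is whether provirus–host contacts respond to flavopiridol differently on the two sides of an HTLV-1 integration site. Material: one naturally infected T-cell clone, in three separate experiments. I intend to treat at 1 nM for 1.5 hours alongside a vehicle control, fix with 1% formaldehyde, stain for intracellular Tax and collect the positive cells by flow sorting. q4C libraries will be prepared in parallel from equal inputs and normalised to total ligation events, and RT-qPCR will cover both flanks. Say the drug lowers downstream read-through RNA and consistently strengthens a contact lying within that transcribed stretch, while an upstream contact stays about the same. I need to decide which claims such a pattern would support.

Your q4C signal is the share of proviral ligations made to each host fragment, so a peak can rise simply because others fall. That would inflate the remaining peaks on both sides by a similar factor, however. A downstream gain with a steady upstream contact is hard to explain that way, unless the upstream contact happened to weaken by just the offsetting amount. The downstream-to-upstream ratio within each library cancels the denominator, so it is the best comparison to report.

I also considered whether the Tax gate selects different cells after treatment. Tax protein can outlast transcription, so a positive cell need not still be transcribing. Over only 90 minutes, that persistence helps you, because you should collect much the same population in both arms. Selection would need a substantial change in the gated cells, which your Tax-positive fractions and intensities would reveal.

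The real limit is that flavopiridol inhibits CDK9 across the genome. A dose of 1 nM is low for shutting down elongation, but the fall in read-through RNA would show activity at this locus. It would not show that losing this transcript, or the polymerase making it, caused the contact change. Altered host transcription or another kinase-dependent process could produce the same pair of results, although the contact's position makes local elongation a sensible explanation.

You could therefore claim that, in Tax-positive cells of this clone, flavopiridol reduces downstream read-through RNA and selectively strengthens the relative frequency of a contact within that region, compared with the upstream contact. Support the asymmetry with the treatment-induced change in their ratio across the three experiments. The pattern is consistent with read-through transcription opposing that contact. Claiming causation would take a local intervention, such as terminating the read-through, and generalising to other integration sites would take more clones.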